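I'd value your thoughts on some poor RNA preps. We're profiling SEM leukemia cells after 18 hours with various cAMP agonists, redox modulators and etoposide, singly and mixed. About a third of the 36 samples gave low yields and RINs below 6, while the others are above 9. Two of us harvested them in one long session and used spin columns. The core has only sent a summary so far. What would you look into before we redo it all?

My first suspicion is that the poor samples were dying before lysis, since 18 hours of etoposide, especially with a pro-oxidant, can reduce both yield and integrity. Handling during the long harvest is a close second. List all 36 by treatment, operator, harvest order and column batch, and see what the failures follow. If you harvested in treatment order, those explanations may be confounded.

If they follow treatment, check annexin V at 6, 12 and 18 hours in the affected conditions. Then shorten the exposure or lower the dose to keep viability above roughly 80%. Six to eight hours often captures the transcriptional response with much less death. If any failed mixes contain N-acetylcysteine with 8-CPT-cAMP or 8-pCPT-2′-O-Me-cAMP, check that pair without etoposide, since together they can kill B-cell precursor leukemia cells that tolerate each alone. If that happens in SEM, try 100 µM ascorbate as the antioxidant and check it the same way.

If they follow harvest order, suspect pellets left waiting. Work in batches of six to eight, remove the medium thoroughly, and lyse immediately in guanidine buffer with fresh reducing agent, typically 1% 2-mercaptoethanol. Homogenized lysates can wait at minus 80 °C. If failures follow one person or spin batch, compare buffers, ethanol additions and homogenization, and stay below about five million cells per column. Twelve failures could be a single centrifuge load.

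Ask the core today for the electropherograms, concentrations and run positions. Very dilute samples can give unreliable RINs, so sharp 18S and 28S peaks with little signal may just need a rerun on a high sensitivity assay. A smear with loss of 28S indicates real degradation. Failures confined to one chip also deserve a rerun before you grow more cells.

Before repeating everything, have both of you extract vehicle and the worst treatment from split samples, lysing half immediately and half after a realistic delay. Those eight preps should separate the main causes. Then randomize the real harvest, and repeat whole replicate sets with their controls so that batch doesn't track treatment. If 18 hours is essential, ribosomal depletion tolerates degraded RNA better than poly(A) selection, although the profiles will still reflect cell death.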